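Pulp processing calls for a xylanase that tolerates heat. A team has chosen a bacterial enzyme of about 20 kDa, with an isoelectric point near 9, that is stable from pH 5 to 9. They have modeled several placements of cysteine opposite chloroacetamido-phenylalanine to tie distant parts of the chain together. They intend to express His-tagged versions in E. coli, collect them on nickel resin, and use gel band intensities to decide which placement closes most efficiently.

Leave the tag out of the genes. The reason follows from how the bands arise.

Each chain can close internally, remain open, or join another chain. A long-range staple makes the denatured protein more compact, giving a faster band of intensity S. Open chains give a parent-like band, U, and joined chains give slower bands totaling D. If staining is proportional to protein mass, the stapled fraction is S/(S + U + D).

Ranking by this fraction assumes that placement determines all three terms. However, His tagging with nickel purification can increase D even at a good site. Removing the tag afterward cannot undo covalent links. Judging too early also inflates U. A fair comparison therefore avoids the tagged route and allows time for closure.

1. Express untagged protein and lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0. This enzyme should be positively charged there, and its thiol less reactive.
2. Clarify, load onto SP Sepharose Fast Flow, and start with a 60-minute linear gradient to 500 mM NaCl at 1 mL/min.
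3. Identify fractions free of amber-truncated products, pool them, and concentrate on a 10 kDa membrane.
4. Incubate overnight near pH 8.5, where more cysteine is present as reactive thiolate.
5. Change the buffer to 50 mM potassium phosphate, pH 7.0.
6. Run SDS-PAGE with the parent and calculate the fraction by densitometry. Do this before removing dimer, which would inflate the score.
7. Separate any remaining dimer on Superdex 75, and verify the 36 Da loss from elimination of HCl.
8. Determine melting temperature and xylan hydrolysis, since a closed staple may add no stability and can sharply reduce activity.

Applying this to xylanase extrapolates from sparse myoglobin evidence, in which the roles of tag, resin and buffer are unresolved. If untagged purification is troublesome, make one design by each route and compare D/(S + U + D).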